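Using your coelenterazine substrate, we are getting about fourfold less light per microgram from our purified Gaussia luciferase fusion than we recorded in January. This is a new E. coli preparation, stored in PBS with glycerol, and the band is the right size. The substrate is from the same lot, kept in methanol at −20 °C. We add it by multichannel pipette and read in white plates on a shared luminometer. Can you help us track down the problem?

The likeliest cause is less correctly folded enzyme in the new preparation. Gaussia needs five disulfides, which form poorly in ordinary E. coli. Oxidised coelenterazine comes next, followed by changed reader settings or timing.

Test the new preparation beside any January enzyme, using both old and freshly dissolved substrate, at fixed gain and delay.

If only the new enzyme is dim, look for oligomers on a nonreducing gel. Isolate the monomer, or re-express in SHuffle or the periplasm at 16 to 20 °C, avoiding reducing agents. If fresh substrate restores the signal, store aliquots in acidified methanol at −80 °C, protected from light. If everything is dim, check January's settings and inject well by well, since the flash fades quickly.

Include 0.1% BSA in enzyme dilutions to limit adsorption.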